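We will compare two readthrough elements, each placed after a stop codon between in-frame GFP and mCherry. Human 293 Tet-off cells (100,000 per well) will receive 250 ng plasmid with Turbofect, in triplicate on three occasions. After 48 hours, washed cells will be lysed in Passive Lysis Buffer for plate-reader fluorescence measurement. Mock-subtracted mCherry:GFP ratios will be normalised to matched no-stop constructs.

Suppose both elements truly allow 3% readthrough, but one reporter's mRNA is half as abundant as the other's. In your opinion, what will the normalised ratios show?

Every ribosome that translates this reporter makes GFP, but only those that pass the stop codon go on to make mCherry. Both signals therefore come from the same pool of mRNA. Halving that pool roughly halves both, leaving their ratio unchanged, and the same cancellation handles differences in transfection efficiency and lysate recovery.

The matched no-stop construct gives the ratio expected when essentially every ribosome makes both proteins. Dividing by it corrects for the different brightness and detection efficiency of the two fluorophores, and largely for any effect of the element's peptide on the fusion protein.

Fluorescence has more background than a luciferase assay, so it is reasonable to ask whether 3% readthrough will be measurable. The weakest signal here would be mCherry from the less abundant transcript, at roughly 1.5% of the no-stop signal if the control is expressed like the stronger reporter. That would matter if it approached the well-to-well variation of the mock. However, 293 cells express transfected reporters strongly, washing removes fluorescent medium, and cellular autofluorescence is low in the red channel. The signal should be measurable after mock subtraction, with sensitivity becoming a greater concern at small fractions of a percent. Slower mCherry maturation should also have little effect, since 48 hours is long compared with maturation and the no-stop controls share the lag.

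Triplicates on three occasions are appropriate, with each occasion treated as an independent replicate. The less abundant reporter will give about half the raw fluorescence in each channel and may show slightly more scatter. Its normalised ratio will nevertheless match the other's: both should be about 0.03, correctly reporting 3% readthrough.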